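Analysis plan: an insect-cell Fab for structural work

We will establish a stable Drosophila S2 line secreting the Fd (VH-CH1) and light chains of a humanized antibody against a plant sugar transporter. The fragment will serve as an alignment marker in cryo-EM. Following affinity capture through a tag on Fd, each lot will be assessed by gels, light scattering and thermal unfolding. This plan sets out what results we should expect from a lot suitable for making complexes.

Two Fd chains joined to each other can give the same routine readings as Fab: about 50 kDa intact, about 25 kDa after reduction, and a melting temperature in the Fab range. Certain humanized sequences produce this stable, disulfide-linked homodimer in transient CHO culture despite co-expressed light chain. Full-length heavy-chain dimers can also form in a stable Drosophila line, so we will treat dimer as a risk to check in our S2 fragment. Most sequences give no appreciable amount, but we expect normal routine results in either case.

**Prediction.** We will sum the mature chain masses for Fd–light and for Fd–Fd, including tags and known modifications and deducting about 2 Da per disulfide.

**Measurement.** A desalted, non-reduced aliquot of every lot will undergo intact LC-MS. The deconvolution window will include both predictions.

**Interpretation.** A suitable lot should show Fd–light alone, supporting Fab to the limit of detection. A match to Fd–Fd will be reported as homodimer present, without converting peak height into an exact fraction. Lots awaiting analysis will be listed as consistent with Fab, Fd homodimer or a mixture.

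**Response to dimer.** We will first try a pilot transfection with light-chain and Fd DNA at a 5:1 molar ratio. With IgG, this can remove detectable dimer when only a few percent is present, although yield falls and heavier contamination may persist. Our fallback will be a single interface substitution in heavy-chain CDR2 or CDR3. That lowers IgG dimer by roughly sevenfold or more without eliminating it, and can cost up to about fourfold in binding, so we would remeasure transporter affinity. Because these remedies may not carry over to an S2 Fab, each new preparation will return for intact mass analysis.

**Acceptance.** We will make complexes only from lots that pass the routine tests and show Fd–light with no detectable Fd–Fd.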